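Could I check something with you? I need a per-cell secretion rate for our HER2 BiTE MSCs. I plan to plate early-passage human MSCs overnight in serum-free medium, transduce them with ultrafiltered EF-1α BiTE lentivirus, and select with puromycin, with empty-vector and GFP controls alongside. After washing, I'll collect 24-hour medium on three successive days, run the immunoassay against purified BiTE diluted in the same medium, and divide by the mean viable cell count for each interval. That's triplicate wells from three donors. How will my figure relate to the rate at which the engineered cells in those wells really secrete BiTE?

Let's follow the BiTE from the cell to the final number. Anything retained inside the cell has not been secreted, so we are right to leave it out. We could, however, count protein these cells never made, because ultrafiltration can concentrate BiTE from the packaging cells along with the virus. Days of selection, medium changes and washing should dilute that to a negligible level, and a steady rate across the three collections would support this.

Once secreted, the BiTE could bind its own producers. MSCs lack CD3 but can carry a little HER2, so some may be captured and internalised. As a rough estimate, a few thousand to ten thousand receptors, turning over a few times daily, would remove tens of thousands of molecules per cell per day. Even a modest output of 0.1 pg per cell per day is about a million molecules of a 55 kDa BiTE. We would lose a few percent at most, so capture matters only if secretion is very weak or HER2 is unexpectedly high.

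Next, the protein spends an average of about twelve hours in the well, where it could stick, aggregate or be clipped. Standards diluted in the same medium correct for matrix effects in the assay, but not for that incubation. Substantial loss would need an unstable construct or very dilute BiTE in protein-poor medium. Serum-containing and most serum-free MSC media supply carrier protein, so we expect little loss. A known spike left on empty-vector cells for 24 hours would measure this and HER2 capture together.

Finally, we multiply concentration by collected volume and divide by time and mean viable count. Selection makes nearly all those cells producers, and using the mean accounts for growth.

Your figure should therefore be a good estimate of the true average secretion rate in those wells, perhaps slightly low but probably within ordinary assay and counting error. We can run it as planned.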